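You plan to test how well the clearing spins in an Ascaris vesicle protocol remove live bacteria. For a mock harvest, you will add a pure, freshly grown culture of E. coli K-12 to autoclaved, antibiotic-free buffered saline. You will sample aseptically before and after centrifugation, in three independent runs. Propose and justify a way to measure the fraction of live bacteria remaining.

Model answer: Drug carry-over often suppresses viable counts, but this saline contains no antibiotics. A subtler issue is using one method to count "bacteria", since types lacking the trait that it detects will seem to be gone. Similarly, blotting for a single surface marker can overlook B cell vesicles on which that marker is undetectable. In real worm harvests, routine agar misses mycoplasma, which can then contaminate the vesicles.

Such an error needs a second, undetected type in the sample. Here the saline is autoclaved, no worm material enters, and the only organism added grows readily on agar.

Ordinary plating is therefore appropriate. Spread tenfold dilutions on LB agar, incubate overnight at 37 °C, and count plates bearing 30 to 300 colonies. For each run, divide the concentration after spinning by the concentration before.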